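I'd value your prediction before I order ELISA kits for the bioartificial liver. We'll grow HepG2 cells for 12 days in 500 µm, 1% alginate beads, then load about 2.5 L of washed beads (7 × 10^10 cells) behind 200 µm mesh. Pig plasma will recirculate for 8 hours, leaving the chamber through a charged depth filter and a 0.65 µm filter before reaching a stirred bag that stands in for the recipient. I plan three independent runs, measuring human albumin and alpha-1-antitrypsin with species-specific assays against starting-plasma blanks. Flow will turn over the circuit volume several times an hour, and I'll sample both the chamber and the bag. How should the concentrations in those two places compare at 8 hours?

Let's follow a cell first. After twelve days in its bead, it is washed, waits during loading and then meets pig plasma. Washing removes most previously secreted protein, while the wait and the run both put pressure on its oxygen supply, since plasma carries little oxygen and we have 7 × 10^10 cells. If loading drags or oxygenation is poor, secretion could fall well before eight hours. That would lower the yield, but protein already released would keep circulating, so the chamber and bag would still agree.

Now we follow an albumin or antitrypsin molecule. It diffuses out through the open 1% alginate over minutes to tens of minutes, passes the mesh and reaches the filters. At under about 10 nanometres across, it is far too small for a 0.65 µm filter to sieve out. It could stick to the charged depth filter, since both proteins are negatively charged. However, it arrives at physiological salt concentration among tens of grams per litre of pig proteins, including close counterparts competing for the same sites. To keep the bag depleted, the filter would have to remove a large share of the human protein on every pass for hours. A small early loss as the surfaces become coated is much more likely.

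Our molecule then enters the stirred bag and returns to the chamber several times an hour. With steady secretion, the bag lags by roughly 10 to 20 minutes out of 480, which means a difference of a few percent. Both proteins are stable over that period.

We should therefore expect nearly equal concentrations at eight hours, with the chamber perhaps slightly higher and the gap probably within ELISA variation. Both should be clearly above the starting-plasma blanks, roughly in the micrograms-per-millilitre range. We can order the kits as planned and use the same dilution series for both sampling points.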